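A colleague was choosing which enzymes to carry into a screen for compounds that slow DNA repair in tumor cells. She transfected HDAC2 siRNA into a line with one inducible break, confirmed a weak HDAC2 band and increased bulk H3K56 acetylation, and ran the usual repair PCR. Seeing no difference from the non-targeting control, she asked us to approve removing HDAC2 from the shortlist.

Our review recommends keeping HDAC2 listed as unresolved. Removing it assumes that the break was deprived of HDAC2, which she has not measured. Bulk acetylation can rise while enough enzyme remains to serve one site, so a useful target could be discarded without ever having been tested.

She should repeat the induction and collect chromatin beforehand, at its end, and about 4, 16 and 24 hours afterward, adjusting to recruitment in transfected controls. ChIP should cover HDAC2, H3K56ac, total H3 and IgG, both beside the break and at a distant locus. Cutting must be comparable between groups.

For each harvest, she should subtract IgG from percent input and divide knockdown HDAC2 by control HDAC2, provided the control is clearly above background. She should read that ratio alongside H3K56ac per H3. The complete series matters most, since early absence can give way to late recruitment and falling acetylation.

That pattern would suggest residual activity without proving that it drove repair, and would call for a knockout or inhibitor with the same local checks. We would approve removal if repair stayed normal with local function demonstrably suppressed throughout.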